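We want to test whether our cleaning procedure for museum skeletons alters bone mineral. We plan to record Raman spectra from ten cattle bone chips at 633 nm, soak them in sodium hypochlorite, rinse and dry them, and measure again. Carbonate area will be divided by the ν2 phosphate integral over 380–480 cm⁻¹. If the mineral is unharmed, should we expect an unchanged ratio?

Your treatment removes one part of a mixture while you measure another. If both contribute to the same channel, losing the first looks like a change in the second. Protein spectroscopists meet such mistaken identity when emission, probably from ionised tyrosine, blends with tryptophan's and makes a buried residue seem exposed.

In your chips the hidden partner is organic matrix, which hypochlorite strips away. It pads the phosphate integral before cleaning and is largely gone afterwards. Expect this to push the ratio upward even with unharmed mineral, which could lead you to reject a sound procedure.

The padding includes a shoulder centred near 393 cm⁻¹ and covering about 380–410 cm⁻¹. Keep it out of the mineral area, but do not start your baseline on it, since that sacrifices real phosphate. Model 375–500 cm⁻¹ with four phosphate Gaussians and a fifth near 392 cm⁻¹ for the matrix. Fully deproteinised chips should not need the fifth. At both stages, divide by the total of the four phosphate areas only.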